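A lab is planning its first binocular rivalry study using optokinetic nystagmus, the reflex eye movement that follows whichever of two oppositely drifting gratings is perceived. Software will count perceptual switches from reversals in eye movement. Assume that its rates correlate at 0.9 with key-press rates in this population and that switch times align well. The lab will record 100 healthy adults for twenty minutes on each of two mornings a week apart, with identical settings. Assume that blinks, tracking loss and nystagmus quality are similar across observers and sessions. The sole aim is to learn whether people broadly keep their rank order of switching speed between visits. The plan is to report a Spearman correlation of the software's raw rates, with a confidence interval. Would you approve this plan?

Your plan depends most on the software's ranking of people reflecting their perception on both mornings. If its errors were a personal trait, a high correlation between visits could just mean that the same people get miscounted twice. Someone with weak nystagmus or frequent blinks, for example, might collect false reversals at every session and look like a reliably fast switcher.

That account needs recording quality to differ between people, however, and you have stipulated that it is similar. It also sits badly with the 0.9 correlation with key presses and the well-aligned switch times, which show that the software is mostly counting the right events. Some personal bias could remain, perhaps in how mixed percepts are counted, but there is little room for it to drive the ranking.

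Could the second visit differ from the first? Rivalry rates can rise with exposure and vary with alertness, which is general knowledge about the phenomenon. A shared increase leaves ranks untouched, though, and morning sessions with identical settings remove the obvious procedural differences. If people change by such different amounts that their order is scrambled, that is the very instability you want to detect.

Next I would ask whether there is enough data. With switches typically coming every few seconds, twenty minutes should give hundreds per person, so counting noise should be small beside the usual spread between individuals. With 100 people, an observed correlation of 0.7 would have a 95% interval of roughly 0.58 to 0.79, which is tight enough to tell broad stability from weak stability.

Finally, raw rates are likely to be skewed, with a few very fast switchers. Spearman's correlation limits their influence, and a log transformation would give exactly the same answer. It cannot show that absolute rates agree or explain why people differ, but you are claiming neither.

None of these objections survives your stated conditions, and I am confident that the design answers your question. Yes, I would approve the plan as it stands.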